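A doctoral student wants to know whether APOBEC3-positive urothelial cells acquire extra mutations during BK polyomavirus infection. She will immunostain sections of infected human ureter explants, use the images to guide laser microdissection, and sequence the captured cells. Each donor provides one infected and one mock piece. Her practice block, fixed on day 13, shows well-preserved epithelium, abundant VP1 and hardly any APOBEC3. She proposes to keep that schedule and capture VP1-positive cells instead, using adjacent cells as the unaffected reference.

Slides like hers arise because quiescent urothelium makes viral proteins well before it shows an APOBEC3 response. That response becomes widespread when infected cells break down and are expelled from the surface, probably in part through late interferon signalling.

**1. What must change before she commits more tissue to sequencing?**

She should move fixation of both pieces to about day 21. Even on day 14, heavily infected tissue can have almost no detectable APOBEC3. Sequencing it could suggest that there are no extra mutations simply because the cells were collected before induction. Waiting will not deprive her of material, since infected cells are still plentiful at three weeks.

**2. How should she choose the cells to capture?**

She should first look for nuclear inclusions, dissolving nuclei and VP1-positive cells being extruded from intact surrounding epithelium. Next she should co-label APOBEC3 and VP1 or large T antigen at several levels, because one section can miss the foci. Using both an APOBEC3A/B/G antibody and an APOBEC3A-specific one helps identify the enzyme, although signal with the first alone only suggests APOBEC3B.

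She should then score and collect three separate populations: infected cells, their antigen-negative neighbours and distant cells. Mock tissue is the reference. The neighbours account for most APOBEC3-positive cells, so her original plan would use the main responders as controls. Antigen-negative cells may still contain virus, and staining alone cannot establish mutagenesis.

**3. What if a three-week block is also negative?**

The timing has only limited, qualitative support, and donors may progress at quite different rates. If there is viral antigen but no extrusion, the block is probably premature, and she should culture subsequent donors' tissue longer while the mocks stay healthy. If little epithelium survives, she should fix sooner. The negative is convincing only if late-stage foci are present and her positive staining control works.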